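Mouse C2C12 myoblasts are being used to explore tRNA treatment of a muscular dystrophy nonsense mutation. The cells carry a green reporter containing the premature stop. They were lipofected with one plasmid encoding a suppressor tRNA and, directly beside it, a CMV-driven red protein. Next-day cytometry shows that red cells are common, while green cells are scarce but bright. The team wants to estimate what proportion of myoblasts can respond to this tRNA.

Ignoring background, write the green fraction as g = d × a, where d is the fraction receiving plasmid and a is the chance that a recipient achieves detectable suppression. Red fluorescence approximates d. Green brightness describes only cells that have already succeeded. Neither measures a.

Dividing g by d seems to give the myoblasts' responsiveness, but a also depends on the vector. Strong Pol II activity on the molecule bearing a Pol III gene can lower a severalfold, in tandem or convergent layouts, while leaving both reassuring signals intact.

To isolate that factor, remove all Pol II cassettes from the tRNA plasmid. Transfect it with and without a separate red plasmid, alongside the original, using equimolar amounts and promoterless filler. Include red alone for background and a disabled-CMV version for size. Count green among all live cells early and at the endpoint. With comparable delivery, g(original) / g(tRNA only) estimates the share of responders retained.

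Base the responsiveness estimate on the cassette-free plasmid. The effect is not established in mouse cells, so this ratio is the necessary check.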